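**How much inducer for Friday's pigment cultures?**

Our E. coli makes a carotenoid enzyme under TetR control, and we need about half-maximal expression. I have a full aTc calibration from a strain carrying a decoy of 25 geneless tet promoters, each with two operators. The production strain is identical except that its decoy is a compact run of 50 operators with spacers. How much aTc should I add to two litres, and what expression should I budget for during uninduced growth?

**Best answer:** Recalibrate first, because the old midpoint will probably overshoot. Although both decoys have 50 operators, bare ones capture more TetR than those within promoters, even geneless promoters. Your production strain should need less aTc, make more enzyme before induction and show a smaller fold increase. No general correction factor is known. Titrate that strain under production conditions, including zero and doses below your old range, and fit a Hill curve with a baseline. Multiply the new midpoint in µg/L by two litres for your dose, and budget from the new baseline.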